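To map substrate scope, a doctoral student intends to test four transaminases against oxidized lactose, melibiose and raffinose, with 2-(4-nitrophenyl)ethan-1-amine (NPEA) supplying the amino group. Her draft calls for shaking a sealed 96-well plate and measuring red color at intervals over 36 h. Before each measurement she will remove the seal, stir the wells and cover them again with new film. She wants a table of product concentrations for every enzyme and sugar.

The customary NPEA assay reads a suspension of red precipitate, which is described as opaque and only semi-quantitative. That is a weak basis for a table of concentrations. She can instead shake the plate upside down, so that the solid forms a transparent layer on the seal. Whether this beats an upright plate remains to be demonstrated, but it works, and with some transaminases it follows oxidized oligosaccharide reactions for as long as 36 h.

The essential edit is then to delete the stirring and resealing. Every discarded film would take the color deposited so far with it.

1. Prepare each enzyme and sugar pair in a clear plate, using 200 µL of 50 mM HEPES, pH 7.5, containing 10 mM NPEA and 20 µM pyridoxal phosphate. Start with 0.15 mg/mL transaminase, which suits some enzymes.
2. Give each sugar a blank without transaminase, so that background color is not counted as product.
3. Set up pyruvate standards from 0.1 to 1.0 mM under identical conditions, allowing 24 h for complete reaction. Absorbance rises approximately linearly over this interval.
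4. Close the plate with Bio-Rad MSB-1001 clear adhesive film, and shake it with the film underneath at 600 rpm and 37 °C.
5. For every measurement, turn it right side up and read at 440 nm through the attached film, taking the mean of nine positions in each well. Return it to the shaker inverted.
6. Subtract the blanks and calculate concentrations from the endpoint standards. Report weak wells as below 0.1 mM, and repeat those above 1.0 mM with less enzyme or a shorter incubation. A different film or volume requires a new curve.

Gelling samples can hold some color back from the film, but dilute solutions of these small sugars do not gel. She should go ahead with all twelve combinations under a single seal that stays on for the full 36 h.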